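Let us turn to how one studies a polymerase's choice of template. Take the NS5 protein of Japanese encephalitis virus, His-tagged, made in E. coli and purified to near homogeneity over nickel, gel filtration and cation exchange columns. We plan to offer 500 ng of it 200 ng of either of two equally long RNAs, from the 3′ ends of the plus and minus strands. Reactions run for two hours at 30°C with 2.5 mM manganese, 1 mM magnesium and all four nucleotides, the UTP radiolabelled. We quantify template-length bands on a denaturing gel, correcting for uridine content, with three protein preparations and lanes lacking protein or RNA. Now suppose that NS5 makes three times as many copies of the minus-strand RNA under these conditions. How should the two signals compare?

Let's start with what puts label into a template-length band. A copy initiated at the 3′ end and run to completion carries labelled uridine throughout. Once we correct for the uridines in the product, which correspond to adenosines in the template, signal is proportional to the number of copies. Equal masses of equally long RNAs also give us essentially equal numbers of templates.

Could we be labelling the input RNA instead? Some viral polymerases add a few untemplated nucleotides to a 3′ end, and manganese can encourage this. The tailed template would run near our product, and lanes lacking protein or RNA wouldn't expose it. To pull a threefold ratio down to twofold, though, tailing would have to add as much signal to each lane as the entire weaker copying reaction. A true copy carries roughly 25 uridines per hundred nucleotides, whereas a tail carries perhaps one or a few, with the other three nucleotides competing. We would need tailed molecules to outnumber copies by roughly tenfold or more, and nothing here suggests that. A reaction with UTP alone would be a simple check.

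We might also get copy-back synthesis, where the template folds and primes itself. Those products are covalently joined to the template and run at up to twice its length on a properly denaturing gel, so they generally fall outside the band we measure. Manganese may also alter template preference, but our threefold difference is already specified for these conditions, so that limits only what we can say about infected cells.

We should therefore see about three times as much corrected template-length signal with the minus-strand RNA as with the plus-strand RNA. The raw ratio will differ from three according to the uridine contents of the two products.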